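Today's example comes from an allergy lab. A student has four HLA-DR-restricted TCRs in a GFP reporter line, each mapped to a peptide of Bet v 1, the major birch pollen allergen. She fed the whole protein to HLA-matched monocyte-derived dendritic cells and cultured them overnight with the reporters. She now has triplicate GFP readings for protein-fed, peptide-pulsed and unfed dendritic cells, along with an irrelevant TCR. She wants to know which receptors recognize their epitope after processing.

Can she treat the unfed wells as antigen-free? With a ubiquitous self protein such as Ro60, she could not. Dendritic cells may display their own copy, so a real autoreactive TCR can fire before anything is added and then fail a fold-change test. There you would put HLA-blocking antibody and its isotype on unfed cells too, and look for a quieter baseline on monocytes.

But Bet v 1 is made by birch trees. Human dendritic cells have no gene for it, so her unfed wells are a proper background and the ordinary comparison is right.

For each TCR, she should divide the percentage of GFP-positive reporters in protein-fed wells by that in unfed wells, setting her cutoff from the scatter among triplicates and the irrelevant TCR. A clear rise indicates recognition of processed allergen. If a receptor responds only to peptide, poor processing is a reasonable reading, provided its baseline is low and the same protein preparation activates another reporter. She can finish with the data she has.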